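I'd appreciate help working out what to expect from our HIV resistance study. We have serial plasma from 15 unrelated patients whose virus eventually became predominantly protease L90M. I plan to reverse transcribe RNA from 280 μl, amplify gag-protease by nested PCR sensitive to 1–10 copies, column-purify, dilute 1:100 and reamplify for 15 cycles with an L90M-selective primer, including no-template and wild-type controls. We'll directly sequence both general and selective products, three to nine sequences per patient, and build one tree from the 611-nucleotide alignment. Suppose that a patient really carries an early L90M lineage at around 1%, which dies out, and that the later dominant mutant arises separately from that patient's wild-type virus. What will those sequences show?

Direct sequencing reports the dominant sequence in each product. A 1% lineage will be invisible in the general product, but can dominate the selective one, provided selectivity is well above a hundredfold, which the wild-type controls help to establish. Its ancestry is then read from linked gag and protease differences outside the primer, since the primer itself supplies the L90M base.

Carry-over deserves consideration because nested PCR detects a few molecules, and a foreign mutant could resemble an independent lineage. However, viruses from unrelated patients usually differ by several percent across this region, generally much more than variants within one patient. A transferred sequence would therefore fall in the donor's cluster on the shared tree. Together with the blanks, this makes unnoticed mimicry unlikely.

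Sampling is the other limit. At 10,000 copies per mL, 280 μl contains about 28 genomes of a 1% lineage before processing losses, which should suffice. Near 1,000 copies per mL it contains about three, so individual low-load samples could miss it.

The sequences should therefore form one patient-specific cluster containing two distinct L90M lineages. The early general sequence will read wild type at codon 90, while the early selective sequence will sit on its own side branch with no later descendants. The late general and selective sequences will match closely and lie nearer the patient's wild-type sequences than the early mutant. This is the expected signature of separate origins, with branch support depending on how many linked differences distinguish the lineages within the 611 nucleotides.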